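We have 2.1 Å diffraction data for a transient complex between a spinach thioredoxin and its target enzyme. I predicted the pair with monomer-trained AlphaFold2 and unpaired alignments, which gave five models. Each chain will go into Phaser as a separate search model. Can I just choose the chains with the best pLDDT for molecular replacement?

Choosing by pLDDT is standard, and its weakness is that confidently folded chains can be docked wrongly. When the predicted pose matters, interface energy after constrained relaxation can be a better filter, though reports are mixed and you would check it on known complexes. Your chains will be placed separately by the diffraction data, so the predicted docking never enters the solution. Go ahead with the highest-pLDDT copy of each. Trim residues below about 70, convert pLDDT to estimated B factors, run Phaser, and confirm the solution through maps and refinement.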